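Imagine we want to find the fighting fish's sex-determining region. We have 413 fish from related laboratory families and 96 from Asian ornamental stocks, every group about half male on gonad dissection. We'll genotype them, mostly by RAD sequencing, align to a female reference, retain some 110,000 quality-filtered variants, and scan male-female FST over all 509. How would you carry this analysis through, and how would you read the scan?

We would calculate male-female FST at each variant, plot it along the chromosomes with windowed summaries, and take a cluster of high values as the candidate sex-determining region. With about 250 fish of each sex, background values should be only a few thousandths. A fully sex-linked variant, heterozygous in one sex and homozygous in the other, would reach roughly 0.33 to 0.5, depending on the estimator, so we would not expect values near one. Our markers average roughly one per 4 kb, although RAD variants are clustered, which is ample for detecting linkage in families.

The main thing that could mislead us is pooling relatives with unrelated stocks, since ancestry differences also raise FST. For that to produce a false peak, however, ancestry would have to differ between the sexes. Every group is about half male, so family and stock differences contribute almost equally to both sides and largely cancel. We would set a genome-wide threshold by shuffling sex labels within families and stocks and recording the highest value in each shuffled scan. The female reference could lack Y-specific sequence, but linked variants in the shared flanking sequence would still mark its position.

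We would then inspect genotypes under the peak. Excess heterozygosity in males would indicate an XY system, and excess in females a ZW system. Because the laboratory fish make up about four-fifths of the sample and share long haplotypes, the peak may be broad and will chiefly reflect them. Plotting the 96 ornamental fish separately would show whether they share it, and their additional historical recombination could narrow the interval.

The pooled scan is therefore a sound way to locate the locus. We would read a strong peak supported by neighbouring markers as the sex-linked region, bound it using recombinants, and treat the genes within it as candidates for the sex determiner.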